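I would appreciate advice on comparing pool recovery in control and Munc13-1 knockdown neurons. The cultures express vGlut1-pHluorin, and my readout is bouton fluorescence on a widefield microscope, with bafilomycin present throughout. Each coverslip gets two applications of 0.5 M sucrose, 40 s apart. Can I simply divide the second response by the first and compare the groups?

Yes, you can. That ratio becomes misleading when large sucrose responses are recorded through a patch pipette, because sucrose can raise access resistance and reduce the driving force for the second current. Your signal is fluorescence, so there is no access resistance to measure or correct.

Register the images, select boutons by the same rule in both groups, and subtract background. Bafilomycin blocks reacidification, so each application should leave an upward step. Measure each step from the level just before that application to the stable level after washout, when the osmotic change in cell shape has settled. Use an unstimulated recording to account for baseline drift, and make sure the camera is not saturated.

Divide the second step by the first, summarize by coverslip, and compare knockdown with control across independent cultures. Keep temperature and timing identical. Report this as recovery of sucrose-evoked release at 40 s. If a longer application confirms that your pulses exhaust the fast component, you can reasonably interpret it as pool refilling.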